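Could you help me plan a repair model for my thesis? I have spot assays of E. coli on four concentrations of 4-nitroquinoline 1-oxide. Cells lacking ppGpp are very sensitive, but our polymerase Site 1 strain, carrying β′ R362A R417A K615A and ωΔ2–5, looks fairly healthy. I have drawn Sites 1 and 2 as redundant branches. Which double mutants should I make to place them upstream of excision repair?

A survival defect reflects only the function that a mutation actually removes. Your allele leaves the hydrogen bonds to guanine in place and can greatly understate Site 1's role, possibly through residual binding. Test that before building on redundancy.

1. Construct β′ K615A I619A D622A Q623A with full-length ω, eliminating base recognition and packing along with a backbone contact.
2. Assemble elongation complexes from wild type and both Site 1 variants. Titrate against 0.1 µM radiolabeled ppGpp, spot on nitrocellulose and fit fraction bound = Bmax × C/(Kd + C), with C as complex concentration. Expect a wild-type Kd near 17 µM and no usable fit for the new variant. Precipitation above 12.5 µM makes affinities approximate.
3. Repeat your plates. The new strain should be nearly as sensitive as cells without ppGpp, and combining the two defects should not worsen survival.
4. Include Site 2 β′ N680A K681A. It should tolerate damage normally but respond poorly to starvation, the reverse of the pocket mutant.

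If those checks hold, draw Site 1 as the main branch and use the pocket allele for your repair crosses.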